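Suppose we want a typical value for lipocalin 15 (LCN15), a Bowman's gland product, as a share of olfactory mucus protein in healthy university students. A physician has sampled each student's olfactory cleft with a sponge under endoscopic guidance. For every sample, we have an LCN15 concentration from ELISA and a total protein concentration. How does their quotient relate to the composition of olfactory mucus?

Let olfactory mucus supply a fraction f of the sampled protein, with LCN15-to-protein ratio G. Respiratory mucus supplies the remainder, with a much smaller ratio B. Then:

LCN15/protein = fG + (1 − f)B.

Dilution cancels, so approaching G requires raising f, which neither accurate placement nor abundant protein guarantees. Head-down lavage gives roughly tenfold higher quotients than cleft sponges, probably by raising f. Have students kneel, forehead on the floor, instill 1 mL of 37°C saline into one nostril, wait one minute, and collect on standing. Evidence is limited, so compare both methods in opposite nostrils.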